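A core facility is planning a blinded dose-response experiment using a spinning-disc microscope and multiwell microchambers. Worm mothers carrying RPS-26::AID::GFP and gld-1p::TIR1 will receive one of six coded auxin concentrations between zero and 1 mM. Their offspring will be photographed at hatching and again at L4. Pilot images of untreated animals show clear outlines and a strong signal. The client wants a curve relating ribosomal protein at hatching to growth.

**1. What should be settled before the six concentrations?**

The TIR1 driver should be replaced with *sun-1p*, which acts in the germline and early embryo. With *gld-1p*, hatchling RPS-26 can remain normal even at 1 mM, so all six groups could land on the same point of the curve. Synthesis late in oogenesis might replace protein lost in the distal germline, but expression strength or timing could also be responsible. Ubiquitous *eft-3p* does deplete hatchlings, but it also targets the mother's soma. The evidence is thin and covers one protein, so check hatchling fluorescence in a pilot. Other uses of *gld-1p* are not ruled out.

**2. How should the animals be prepared and the depletion checked?**

Make the tag and driver homozygous, and raise mothers without auxin until L4. Treat them for 24 hours at 25°C, centring the series on 250 µM IAA. Use the same strain for the zero dose, because the tag slightly reduces body size. Pick 1.5- to 2-fold embryos into individual auxin-free chambers with plenty of food. At hatching, divide background-subtracted fluorescence by body area and normalize to controls. Aim for a 10-15% reduction, and plan on about 100 animals per condition over three experiments. If high doses change nothing, revisit the driver.

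**3. Will a second photograph at L4 capture the effect?**

It may well miss it, because protein and growth largely recover during L1. Image every 10 minutes instead. Straighten each outline and estimate volume V assuming rotational symmetry. Apply a three-point median filter, then fit ln V against time by robust regression from about 2.5 to 6 hours after hatching. The slope is the specific growth rate. Check that dimmer individuals tend to grow more slowly, allowing for considerable scatter, and that both measures recover together. The curve describes hatching with less protein and cannot separate reduced maternal loading from embryonic degradation.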